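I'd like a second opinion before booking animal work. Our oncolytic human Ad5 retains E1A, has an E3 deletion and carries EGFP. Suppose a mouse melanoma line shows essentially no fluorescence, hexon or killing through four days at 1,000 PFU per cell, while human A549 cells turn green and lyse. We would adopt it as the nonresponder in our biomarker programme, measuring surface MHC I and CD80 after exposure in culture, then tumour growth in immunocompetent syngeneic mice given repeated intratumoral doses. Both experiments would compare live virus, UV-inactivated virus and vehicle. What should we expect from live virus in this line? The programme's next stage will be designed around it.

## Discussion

The A549 result shows that the stock is infectious and the reporter works, while 1,000 PFU per cell for four days makes underdosing unlikely. The melanoma line might simply admit little virus, for example through low CAR expression. At such a high dose, though, some entry by other routes is plausible, so it matters whether an infected cell could give the same three negatives.

Human Ad5 often enters mouse cells and expresses early genes, yet makes late proteins and progeny poorly. Hexon is a late product, and lysis largely depends on completing the cycle, so both could be absent during an abortive infection. The missing EGFP seems more decisive, but its promoter is unstated. With an independent constitutive promoter, darkness would favour poor entry or silencing. If EGFP relies on viral late transcription, as transgenes in oncolytic vectors often do, all three negatives could reflect a single block downstream of E1A.

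That possibility bears directly on the planned endpoints. Early viral expression can alter innate signalling and surface immune molecules, and it supplies antigens for T cells without any lysis. E1A can also sensitise cells to killing by NK cells and macrophages. UV-inactivated particles retain capsid stimulation but largely lose gene expression, so they need not match live virus, particularly after repeated dosing in an immunocompetent host.

The working expectation is therefore little direct oncolysis, with a substantial chance that live virus changes MHC I or CD80 and slows tumour growth beyond the UV control. Confidence is high that productive replication is poor, but only moderate that early expression occurs.

The line should not yet be designated a nonresponder. Before booking animals, run the three-arm culture experiment with E1A staining added at 24 to 48 hours. If E1A or a response specific to live virus appears, design the next stage around an abortively infected, potentially immune-responsive tumour.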